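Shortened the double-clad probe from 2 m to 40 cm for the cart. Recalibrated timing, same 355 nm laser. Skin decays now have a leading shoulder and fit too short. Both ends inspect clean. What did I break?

Probably nothing. My best bet is that the long fiber was separating background from your signal. The usual germanium-doped core fluoresces at 355 nm excitation, mainly in a burst from the launch end, probably because UV entering the core is quickly absorbed. Launch optics and connector adhesive can add to it, and the skin signal follows one round trip later. That was about 20 ns at 2 m, but is only 4 ns at 40 cm. The background now overlaps the rising edge and biases the fit short, which neither cleaning nor timing calibration can correct.

To check, put the tip in clean water in a dark, nonfluorescent container and record at your usual power and gain. A pulse that remains at the shoulder's position, about 4 ns ahead of the skin signal, points to the launch end. If an extra 355 nm blocking filter before the detector removes it, it's reflected laser light, and you can leave that filter in. If it survives, it's fluorescence.

The most reliable fix is to return to 2 m and coil the excess on the cart, respecting the bend radius. Use one continuous length if possible, since an extension connector puts a new background source 40 cm from the tip. Recalibrate timing, start the fit window in the valley before the skin pulse, and check that the blank is flat inside it.

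If you must stay short, record a blank each session and include it in the fit as a fixed shape with adjustable amplitude. Launching into the inner cladding, with less light spilling into the core or onto the ferrule adhesive, also helps. Don't just crop the shoulder, because its tail continues under the skin decay.

If the short probe's blank is flat, suspect the instrument response. A shorter fiber has less dispersion, and reconnecting changes which modes you fill, so remeasure the response through this probe instead of shifting the old one. Also halve the excitation: if the shape or lifetime changes, the improved UV transmission is saturating your detector.

Before returning to skin, check a standard such as POPOP in ethanol, which should give about 1.3 ns. Dilute it to the brightness of skin, since a bright dye can swamp the background and falsely reassure you.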